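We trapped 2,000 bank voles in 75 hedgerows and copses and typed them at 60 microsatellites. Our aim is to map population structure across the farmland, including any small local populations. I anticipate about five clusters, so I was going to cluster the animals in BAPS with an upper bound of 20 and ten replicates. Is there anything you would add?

Ten matching replicates could still merge your small, subtly different populations, because a low upper bound also makes the search start coarsely. First cluster the 75 trapping sites as groups and record the best log marginal likelihood. With the same animals, loci and model, the best individual partition must score at least that well. Now cluster individuals at bounds such as 100, 300, 500 and 800 until they equal or surpass that value and gain nothing further. Those bounds are only rough guides. Where supported, also start from the site partition, and retain the top scorer.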